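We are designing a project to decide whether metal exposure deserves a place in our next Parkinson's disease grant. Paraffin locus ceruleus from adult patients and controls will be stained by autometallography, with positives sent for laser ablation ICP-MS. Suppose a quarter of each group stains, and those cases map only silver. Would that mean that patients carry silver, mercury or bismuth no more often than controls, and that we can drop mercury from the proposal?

Three quarters of your donors would never have been mapped, and your comparison treats them all as free of metal. In this tissue, expect roughly half or more of stain-negative cases to map silver, mercury or bismuth, most often silver. The carriers you overlooked could outnumber the ones you counted, and you would not know how they divide between patients and controls. Your result would show only that stainable deposits were similarly frequent.

Nor would it dispose of mercury. A map offers candidates for what is in the grains, and mercury could be there at a level too low to map.

Here is how to get an answer you can base a grant on.

1. Stain and map every patient and control. Keep the stain, because some stained cases show none of the three metals on ablation.
2. Work on adjacent sections. Find the nucleus on the stained slide and ablate the matching side on the unstained one.
3. Run a processing blank and a positive control, and acquire silver at masses 107 and 109 to check for contamination or interference.
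4. Count signal that tracks the anatomy, rises above the blank and, for silver, has the natural ratio of nearly one to one. Edge-only signal, signal in the blank or a distorted ratio suggests artefact.
5. Compare the groups on staining, on each mapped metal and on positivity by either method.
6. For stained cases that map silver, remove silver from another adjacent section with potassium cyanide, with full cyanide precautions, and stain again. If the grains are gone, silver is supported. If they survive, look to mercury or bismuth.

The first step matters most, since it determines who counts as a carrier. Budget for maps of both complete groups, and keep mercury in the proposal while you do the removal controls.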